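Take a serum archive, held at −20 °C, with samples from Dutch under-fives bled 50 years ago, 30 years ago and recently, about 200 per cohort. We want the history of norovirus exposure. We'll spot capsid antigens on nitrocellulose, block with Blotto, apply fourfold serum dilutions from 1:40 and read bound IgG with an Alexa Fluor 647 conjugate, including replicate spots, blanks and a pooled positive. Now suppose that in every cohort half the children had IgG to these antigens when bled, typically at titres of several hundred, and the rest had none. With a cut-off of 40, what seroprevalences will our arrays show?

We might wonder whether decades in the freezer have weakened the oldest sera enough to mimic a rise in exposure over time. IgG is very stable in frozen serum, however, and a binding assay asks only that it still recognise its antigen and be recognised by the conjugate. Some loss is possible over 50 years at −20 °C, so we should compare that loss with our margin. A typical positive with a titre of 400 would have to lose more than 90% of its activity to fall below 40. Even a halving would leave it at 200, and only the few children already close to the cut-off would be reclassified. Storage could therefore blur a fine comparison of titres while barely affecting our count of positives, and the children who had no antibody will still read as negative.

With 200 sera per cohort, sampling alone gives us a 95% margin of roughly seven percentage points either way. Our arrays will show a seroprevalence of about 50% in all three cohorts.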